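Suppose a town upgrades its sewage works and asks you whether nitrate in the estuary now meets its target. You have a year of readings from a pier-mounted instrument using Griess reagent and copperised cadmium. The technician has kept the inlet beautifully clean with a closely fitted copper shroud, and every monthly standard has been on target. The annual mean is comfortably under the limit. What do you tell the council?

These instruments measure dye, so anything that prevents dye from forming looks like cleaner water. Copper from an inlet can do just that, hiding between 20 and 90 percent of the nitrate. We think Cu(I) breaks apart the diazonium intermediate, although the evidence is indirect.

You may object that the column already contains copper. But there the cadmium corrodes preferentially, and the shroud has no such protection. What about the monthly standards? They lack the thiols that, along with chloride, appear to sustain Cu(I) in an estuary. They could pass all year.

So before answering the council, fetch fresh water from the pier throughout a tide. Put each sample through the shrouded inlet and a wholly plastic one, several times, with normal standing periods. Divide the shrouded result by the plastic result, subtract one and multiply by a hundred. That is your percentage bias.

If the deficit exceeds the scatter, this record cannot demonstrate compliance. You cannot simply scale up the mean, because the error shifts with salinity. Fit plastic, confirm against bottles and measure again.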